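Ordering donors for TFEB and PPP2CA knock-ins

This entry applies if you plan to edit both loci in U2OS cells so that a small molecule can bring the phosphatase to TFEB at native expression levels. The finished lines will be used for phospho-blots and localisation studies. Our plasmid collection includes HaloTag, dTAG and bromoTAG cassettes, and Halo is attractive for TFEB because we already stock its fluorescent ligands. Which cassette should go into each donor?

Put dTAG on TFEB and bromoTAG on PPP2CA, and use BDPIC as the bridge.

1. Make this choice before ordering. In U2OS cells expressing TFEB-Halo and dTAG-PPP2CA, the chloroalkane bridges HDPIC and PhosTAC7 cause dose-dependent loss of the TFEB fusion without the mobility shift of dephosphorylation. It is not established whether an endogenously tagged fusion would be lost too, but BDPIC outperforms both compounds. It has no Halo ligand, so changing your mind later would mean editing again.

2. Prepare a control with inactive tagged phosphatase. Set up matched cells expressing active or H118Q bromoTAG-PPP2CA alongside TFEB-dTAG. These distinguish catalysis by the tagged enzyme from other effects of the compound.

3. Treat with vehicle or 100 nM BDPIC for two hours. Overexpressed TFEB is dephosphorylated in either tag orientation, but this condition works with the orientation specified here.

4. Probe for total TFEB whenever you probe for phospho-TFEB. Include all bands and any smear in the total, and divide the phospho-signal by it. Screening against a housekeeping protein alone would make a clone with less TFEB look like one with less phosphorylation.

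5. Require dependence on both compound and activity. Faster migration or a reduced ratio counts as targeted dephosphorylation only if it needs BDPIC and the active enzyme.

6. Record how many PPP2CA alleles are tagged. With both fusions at endogenous levels and one PPP2CA allele tagged, expect only partial dephosphorylation. An incomplete shift in such a clone does not mean that the editing failed.

7. Validate afresh for any other target. Apply the same total-protein measurement and inactive control, and keep a Halo pairing if it preserves that target and passes them.

For the present lines, order the TFEB-dTAG and bromoTAG-PPP2CA donors.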